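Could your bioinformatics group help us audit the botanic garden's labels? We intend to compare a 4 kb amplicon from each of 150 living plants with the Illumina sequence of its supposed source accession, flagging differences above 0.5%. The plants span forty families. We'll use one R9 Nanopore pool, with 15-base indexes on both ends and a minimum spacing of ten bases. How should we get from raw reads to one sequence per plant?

We'd be glad to. Your audit will treat any disagreement as a fact about the sample, yet each sample's data must first be picked out of a mixture by unreliable markers. If the picking is too accommodating, the analysis itself introduces foreign material, and the resulting disagreement gets blamed on the sample.

The markers here are the indexes. A spacing of ten looks as if it should absorb four edits, but noisy tags can carry more errors than that, indels can narrow the gap, and a search can land on flanking sequence. At four edits, average consensus error can reach about 2%, probably from mixed taxa, compared with about 0.2% at two. Your cutoff lies between those values, so correctly labelled plants could be flagged.

We therefore won't rely on dual indexing or the consensus to clean up after generous matching. We'll require both indexes at two edits or fewer, and ask you to sequence enough for at least 100 filtered reads per plant. Those under 30 can be tried at three edits, and should otherwise go on another run.

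These settings have been tested on few plants, so we'll also use several securely identified accessions as standards. Repeated subsamples at different depths, compared with their Illumina sequences, should show where error flattens out. If it is still dropping at your coverage, we'll request more sequencing before flagging anything.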